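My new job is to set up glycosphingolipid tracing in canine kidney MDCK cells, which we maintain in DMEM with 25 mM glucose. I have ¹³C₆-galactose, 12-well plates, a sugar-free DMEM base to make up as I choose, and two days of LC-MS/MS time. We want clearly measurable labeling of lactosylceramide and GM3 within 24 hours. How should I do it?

Making up my own medium means deciding what the cells go without. If I provide only what I mean to track, some other requirement may cap production. Fly cells overexpressing Hedgehog protein show this: they make the precursor, but can run short of the cholesterol needed to finish it, and so appear bad at secretion.

Glucose could be my cholesterol. Leaving it out would spare the tracer from dilution, but I might end up deciding that these cells barely make the lipids. Human fibroblasts reportedly label much less with low or no glucose, probably for want of energy and precursors. That is slender evidence from another cell type, so I need to check it here.

I'll begin with 25 mM glucose plus 2.5 mM tracer in unstarved cells, alongside wells at 5 and 0 mM glucose. I'll acquire M+12 with M+6, since the doubly labeled form exceeds 70% of these labeled lipids in well-fed fibroblasts. At 24 hours I'll compare both labeled fraction and labeled amount per milligram of protein, and stay at 25 mM unless a leaner medium really gives more product.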